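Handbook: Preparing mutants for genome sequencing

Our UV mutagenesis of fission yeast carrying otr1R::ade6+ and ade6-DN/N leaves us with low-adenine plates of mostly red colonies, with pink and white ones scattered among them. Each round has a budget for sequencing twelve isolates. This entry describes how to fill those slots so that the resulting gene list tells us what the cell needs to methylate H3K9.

The gene list depends most on which shade you pick. Sending the twelve whitest isolates could exclude the mutants you want, because with ade6-DN/N even clr4∆, which has no H3K9 methylation, is distinctly pink. Its familiar faint pink or nearly white appearance belongs to ade6-m210 strains.

1. Confirm the endogenous ade6 allele. Plate the parent and clr4∆ with that same allele under screening conditions, such as four days at 30 °C. The color evidence is qualitative and results differ among labs, so this control sets your target shade.

2. Pick pinks matching clr4∆, leaving reds and near-whites. Whiter colonies can carry chaperone (Hsp90 or Mas5) or RNA polymerase II transcription defects, and may retain more heterochromatin than pinks. In epe1∆ cells, silencing of the pigment gene ade5 can even whiten a colony whose reporter remains off. If you also want noncanonical regulators, store whites separately and measure their reporter transcript by RT-qPCR.

3. Restreak beside both controls. Give lower priority to isolates that are markedly slow or temperature-sensitive on rich medium, as chaperone mutants are. Do not rank by vigor without adenine, because chaperone mutants outgrow clr4∆ there.

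4. Measure tlh or cenH transcripts by RT-qPCR, since RNAi mutants are also pink. These transcripts rise strongly in clr4∆ but stay largely silent in RNAi and chaperone mutants.

5. Perform H3K9me2 ChIP at native dg repeats and tlh, relative to act1. A clr4∆-like isolate falls to background at both. RNAi mutants keep roughly a third to a half of the wild-type dg signal and retain the mark at tlh. ChIP at the reporter cannot separate them, because both lose the mark there.

6. Sequence the isolates that lose methylation at both sites first. Start with well over twelve pinks, because color only enriches and the fraction of true hits is unknown.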